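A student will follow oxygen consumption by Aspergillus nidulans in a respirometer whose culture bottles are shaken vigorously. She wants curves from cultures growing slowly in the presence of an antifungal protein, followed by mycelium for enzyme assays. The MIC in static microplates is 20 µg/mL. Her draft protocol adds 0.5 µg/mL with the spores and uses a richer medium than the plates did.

Begin by titrating the protein in the respirometer bottles themselves, reaching well below MIC/100.

Question 1. How should she set up that titration?

She should keep the final volume, shaking, medium, inoculum and duration, and run an untreated bottle beside twofold steps from 1.25 to about 0.02 µg/mL, extending until she brackets partial growth. After weighing the mycelium, she picks a reproducibly inhibitory dose with usable yield. Required mass divided by that yield, rounded up, gives bottles per replicate.

Question 2. Why might her draft give flat curves?

Her dose is MIC/40. In vigorously shaken cultures dosed from inoculation, about MIC/60 can block growth entirely and about MIC/130 can remove some 95% of it, even with richer medium and more spores. Those figures rest on narrow evidence, so only her titration can show what applies.

Question 3. Could she add the protein after growth instead?

Yes, if she wants the acute response. MIC/4 for one to three hours is a reasonable start, but it cannot describe growth under continuous exposure.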